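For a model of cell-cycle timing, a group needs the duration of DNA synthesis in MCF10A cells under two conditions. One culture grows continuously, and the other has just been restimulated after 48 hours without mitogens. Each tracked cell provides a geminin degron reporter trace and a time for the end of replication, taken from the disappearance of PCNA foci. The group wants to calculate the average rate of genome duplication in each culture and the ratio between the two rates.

A cell that copies a genome of size G between times ts and te has an average rate of G/(te − ts). The movies supply te, so the answer depends on how ts is assigned.

The reporter is degraded until APC/C-Cdh1 turns off, after which it builds up. Near that transition, its signal follows

F(t) = a + b·t + c·max(0, t − t0).

Nothing in this process requires DNA synthesis to begin at t0. We therefore write ts = t0 + d, where d is the wait until synthesis is detectable. With L = te − t0, it follows that

rate = G/(L − d), and

released rate / cycling rate = (L_cycling − d_cycling)/(L_released − d_released).

The delays do not cancel. In MCF10A, d is near zero during continuous growth but about an hour in the first cycle after starvation. Using L alone counts that hour as detectable synthesis and exaggerates any slowing. If L were nine hours, for example, the corrected duration would be eight, and the uncorrected rate would be about a tenth too low.

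The terms are obtained as follows.

1. Fit t0 around each sustained rise, using one detector for all data.
2. Image extra wells of both cultures. As many cells reach S phase, label with EdU for 10–15 minutes, fix without delay, and link nuclei to traces.
3. Divide cells into 20–30 minute bins of fixation time minus t0, seeking over 50 per bin.
4. For each culture, set d where median EdU moves above the reporter-low G1 level and remains there.
5. Subtract that d from the culture's median L, then calculate the rates and their ratio.

Verify that replicates agree and that the cycling delay is about zero. The one-hour estimate has had little replication, so any use of it without calibration should be stated as provisional. Examine log-scaled EdU values for cells that start ahead of the median. The resulting rates are population averages over the period of detectable synthesis, and very slow synthesis may precede that period.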